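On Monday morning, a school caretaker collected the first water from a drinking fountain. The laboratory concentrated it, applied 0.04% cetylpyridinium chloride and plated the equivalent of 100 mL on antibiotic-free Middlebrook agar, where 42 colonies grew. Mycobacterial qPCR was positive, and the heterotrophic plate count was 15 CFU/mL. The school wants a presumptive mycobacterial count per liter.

A plate carries M surviving mycobacteria plus sB competitors, where B is the background load and s is the fraction that escapes treatment and grows. The mycobacterial share is therefore M/(M + sB). When stagnation pushes background into thousands of CFU/mL, that share can sink below a tenth, whatever qPCR shows.

This fountain has only 15 heterotrophic CFU/mL, so sB should be small and the colony total should approximate M. The ordinary calculation applies. Divide 42 colonies by 0.100 L and report 420 presumptive CFU/L.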